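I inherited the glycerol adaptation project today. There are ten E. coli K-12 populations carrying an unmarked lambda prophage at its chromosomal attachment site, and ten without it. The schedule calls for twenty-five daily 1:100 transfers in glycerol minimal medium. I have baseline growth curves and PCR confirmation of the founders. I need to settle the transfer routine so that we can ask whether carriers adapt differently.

Plain dilution is the normal routine, and its weakness is that it trusts inheritance to keep the phage. That can fail with an unselected chronic phage such as M13, whose free genomes dwindle in number and can be missing from daughter cells. For that system I would include about 1% uninfected ancestor in each transfer.

Our lambda, though, sits in the chromosome. It is copied and handed to both daughters with the rest of the host DNA, and spontaneous curing is rare. It needs no stream of new infections to persist. Adding ancestor would only bring unevolved genotypes into populations whose adaptation I want to measure.

I will therefore keep the schedule as written. Each day I will move 2 µl of culture into 198 µl of fresh glycerol medium, handling both groups alike and freezing samples periodically. At the end I will repeat the founder PCR on all populations as an ordinary identity check, then compare each group's improvement relative to its own founder.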